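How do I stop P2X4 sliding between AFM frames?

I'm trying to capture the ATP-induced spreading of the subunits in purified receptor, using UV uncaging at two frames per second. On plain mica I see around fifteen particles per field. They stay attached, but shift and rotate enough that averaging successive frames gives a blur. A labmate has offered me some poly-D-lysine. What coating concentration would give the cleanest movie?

Skip the coating and change how you average. Polylysine will stop the sliding, but P2X4 may then need minutes and millimolar ATP for a change that otherwise takes seconds. You could get a sharp movie of nothing happening.

Locate the receptors separately in every frame, center and rotate them into register, and average about ten different particles from the same time after the flash. That recovers detail while preserving timing. Don't choose only lobed ones or enforce threefold symmetry.

To keep adsorption weak, give fresh mica 30 minutes at room temperature under 1 M KCl, 10 mM Tris-HCl, pH 8.0. Rinse into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl, 2.7 mM KCl, omitting calcium so the lobes can spread fully. Adsorb for about half an hour, rinse gently, add light-protected 200 µM caged ATP, and uncage after a baseline.

How much the KCl itself helps is uncertain, so compare it with your plain mica. Include UV-only and washout controls, and move to a supported bilayer if particles start detaching.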